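Carrying a transgene doesn't guarantee that a cell uses it when you need it to, and such cells can make a real contribution look small.

Human neural cells transplanted into mice sometimes lose their fluorescent label while maturing. Anyone who selects bright cells for electrical recording overlooks these neurons, and may judge the transplant less connected than it is.

In recently injured mouse hearts, a fluorescent marker of fibroblast activation misses most activated cells, probably because it comes on slowly. They are sorted into the comparison group, weakening the contrast. Both gaps are exposed by independent antibody staining.

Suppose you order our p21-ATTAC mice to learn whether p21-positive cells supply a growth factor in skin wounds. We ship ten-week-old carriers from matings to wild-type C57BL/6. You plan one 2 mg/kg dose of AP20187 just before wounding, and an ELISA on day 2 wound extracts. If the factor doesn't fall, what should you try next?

A pooled readout can't show whether the tool worked in each cell, and unaffected cells go on producing. Survivors here are as easily overlooked as the unlit neurons and fibroblasts, so you might reject the true source.

Suspect copy number first, because these carriers are heterozygous. Your regimen can delay closure in homozygotes while leaving heterozygotes unchanged, probably through insufficient killing. Experience elsewhere is mixed, and your factor needs its own test.

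Ask us to intercross carriers, allowing four pups per homozygote, with zygosity confirmed by qPCR. Repeat the same regimen in both genotypes. Although the heart reporter improves with waiting, don't postpone your dose: wound edges make p21 from existing mRNA from around 90 minutes, and day 3 treatment can miss their contribution. Stain for p21 protein at 24 hours, scoring dermis and epidermis separately, and measure closure and your factor over days 1–3.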